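Paired pipette recording is meant to tell us how often neurons connect. In rat hippocampal slices it can find far fewer connections than optical methods do, despite clean recordings. Possibly the approaching pipettes leak nucleotides that suppress transmission. The broader warning is that a solution brought in for measurement may act on the thing measured.

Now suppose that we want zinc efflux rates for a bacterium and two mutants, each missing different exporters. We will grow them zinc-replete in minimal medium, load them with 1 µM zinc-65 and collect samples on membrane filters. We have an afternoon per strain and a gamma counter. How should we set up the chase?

Our version of the pipette fluid is the unlabeled zinc, which enters the cells whose export we are timing. Losing exporters can reduce tolerance over a hundredfold, so a chase that suits the parent may swamp a mutant, perhaps inhibiting it or diluting its internal tracer. We would blame all the slowdown on the missing genes.

So remember that chasing is dosing. Near the inhibitory concentration, a tenfold stronger chase can give about 40% less tracer efflux, though the evidence is slim. Measure each strain's growth IC50. Start all strains near a tenth of the lowest value and try several doses; if that leaves no large excess over tracer, reduce the tracer or chase with the chelator EDTA instead. Measure total zinc by ICP-MS before and after, and go lower wherever zinc soars while label loss slows.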